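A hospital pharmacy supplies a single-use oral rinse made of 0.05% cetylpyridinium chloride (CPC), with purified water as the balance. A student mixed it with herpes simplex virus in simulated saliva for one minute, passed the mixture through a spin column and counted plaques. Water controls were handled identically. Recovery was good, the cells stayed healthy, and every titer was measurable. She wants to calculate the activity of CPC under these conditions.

Calculate log10(control titer / treated titer) and report it as the activity of CPC at the tested concentration.

To see why, let N be the starting titer and r the fraction recovered after processing. The control yields N × r. If a fraction S survives the rinse, the treated sample yields N × r × S. Dividing the first by the second cancels N and r, leaving 1/S. The logarithm of this ratio measures inactivation by the whole liquid.

Assigning that value to CPC requires that survival in the rinse equal survival in CPC alone. This can fail when a product includes an inhibitory excipient. Benzoate, for example, weakens CPC, probably by promoting micelles and lowering free surfactant. One would then test CPC separately and add the excipients back.

This rinse consists only of CPC and water, so she has already tested the active alone. She can average the replicate log reductions and report their spread, stating the final CPC concentration after mixing, the soil load and the one-minute contact time.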